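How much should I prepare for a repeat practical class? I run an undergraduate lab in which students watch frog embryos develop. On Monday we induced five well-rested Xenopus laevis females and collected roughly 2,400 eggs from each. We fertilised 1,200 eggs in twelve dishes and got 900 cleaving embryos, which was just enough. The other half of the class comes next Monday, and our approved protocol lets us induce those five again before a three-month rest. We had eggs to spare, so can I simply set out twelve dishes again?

Set out about nineteen. You should have plenty of eggs again, because the ovary contains oocytes at every stage and one ovulation does not noticeably reduce a clutch laid a week later. What may fall is the share of eggs that fertilise, so twelve full dishes could still leave students without embryos.

For planning, multiply the first cleavage proportion by 0.65. Yours was 900 / 1,200 = 0.75, which gives about 0.49. Divide the embryos you need by that figure: 900 / 0.49 is roughly 1,850 eggs, or nineteen dishes of 100. Twelve dishes would give only about 590 embryos on the same assumption.

Draw on all five females and give each her own dishes, since any one clutch can fail. Look for cleavage early enough to fertilise more.

The drop is less certain than the steady egg supply, and 0.65 is deliberately cautious, especially for a starting rate as high as yours. Over several courses, divide your mean second-Monday cleavage by your mean first-Monday cleavage and use that ratio instead.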